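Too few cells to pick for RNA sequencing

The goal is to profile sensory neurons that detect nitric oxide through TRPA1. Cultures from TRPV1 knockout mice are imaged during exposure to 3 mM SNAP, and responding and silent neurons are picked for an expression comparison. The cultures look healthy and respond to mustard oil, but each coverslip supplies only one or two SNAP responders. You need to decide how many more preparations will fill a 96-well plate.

Scarce responders can arise because removing TRPV1 also weakens TRPA1 signaling. Slow SNAP responses may drop from about a quarter of neurons to background, while concentrated mustard oil still activates the channel. Your responder pool could then consist largely of unrelated events, and your silent pool would contain the very neurons you wanted. More preparations would not correct those labels.

Validate the selection before sequencing anything.

1. Rescore five-minute SNAP applications. Set the cutoff at the first dip past the background peak of the fold-change histogram, and classify onsets beyond roughly one minute as slow after inspecting the latencies.

2. Identify the channels in wildtype cultures. Start 1 µM BCTC to block TRPV1, or 100 µM AP-18 to block TRPA1, three minutes ahead of SNAP.

3. Measure amplitudes and responder fractions in a pilot of wildtype, single knockout and double knockout cells. The number to screen is the target divided by the response rate, so 96 cells at around 1% requires nearly 10,000 neurons. If double knockouts respond equally often, do not scale up.

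4. Compare TRPV1 deletion with effective blockade. If BCTC preserves slow responses that the knockout lacks, suspect impaired TRPA1 and pick from BCTC-treated wildtype cultures instead. This change does the most to protect the expression comparison.

5. If the knockout is essential, try sensitizing it for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated cells. Expect partial recovery at best. These drugs can affect transcription, so both sequenced pools need the same treatment.

6. Require sensitized double knockouts to remain at background while responding to ATP.

This explanation rests on little evidence, and results across labs are inconsistent, so confirm it under your conditions. Repeat the pilot if you change stimulus. Lidocaine and hemin still recruit many TRPV1 knockout neurons, although preserved counts can conceal smaller responses.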